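Why might extra DNA fail to give extra protein? Primary blood vessel cells probably treat an introduced plasmid as an invader and suppress its expression. Adding more helps erratically, whereas temporarily inhibiting their defensive signalling raises output. The procedure itself can provoke a reaction that hides what cells can do.

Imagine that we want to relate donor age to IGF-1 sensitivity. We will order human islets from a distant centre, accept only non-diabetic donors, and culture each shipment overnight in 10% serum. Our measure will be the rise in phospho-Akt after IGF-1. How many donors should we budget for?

That calculation assumes recently disturbed cells will display their native responsiveness, yet disturbance often suppresses it. Here isolation and shipping stand in for transfection, and Akt phosphorylation for protein output. If responses are flattened at every age, we could buy many shipments and wrongly conclude that age is irrelevant.

Such islets can resist insulin and IGF-1, partly through chronic mTOR/S6K1 feedback that handling may provoke. Findings differ between labs, so run a pilot before choosing a number. Give vehicle, 100 ng/mL IGF-1, the mTOR-damping drug MSDC-0160, or both for 90 minutes, trying the drug at 10, 20 and 50 µM. If only the combination raises Thr308 and Ser473, keep it as each donor's positive control, and treat the ligand-only response as an uncertain guide to that donor's sensitivity before sizing the study.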